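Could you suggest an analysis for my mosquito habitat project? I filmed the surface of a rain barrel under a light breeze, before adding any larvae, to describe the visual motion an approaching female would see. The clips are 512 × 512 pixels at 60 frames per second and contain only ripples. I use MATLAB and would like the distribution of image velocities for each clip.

Use Kanade-Lucas-Tomasi point tracking, with a window about four times the default width and just one pyramid level:

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

A deforming surface seems to call for a small patch, but even the default 31 pixels can give large false jumps, probably because one changing ripple gets mistaken for another. Those jumps would fatten your distribution's tails. A wide patch matches many ripples together, and one level keeps the search close. The 8-pixel forward-backward limit matters too, since a strict 0.25 can discard most water tracks.

Detect minimum-eigenvalue features on many frames and follow each for 32 frames in both directions. Take v(t) = x(t+1) − x(t), and subtract the mean over all tracks to get fluctuations.

These values were tuned qualitatively on a few movies, so play your tracks over the barrel footage and look for sudden leaps. Expect fine motion to be smoothed, and surviving tracks to understate variance and kurtosis.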